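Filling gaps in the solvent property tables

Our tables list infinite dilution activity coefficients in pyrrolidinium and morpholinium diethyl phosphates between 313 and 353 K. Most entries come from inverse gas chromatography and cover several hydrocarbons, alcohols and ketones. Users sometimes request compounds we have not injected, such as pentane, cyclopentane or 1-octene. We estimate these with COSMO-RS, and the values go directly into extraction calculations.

Costlier quantum chemistry does not guarantee better γ∞ values in these liquids, probably because the interaction model limits the accuracy.

1. Begin with BP-SVP-AM1 for hydrocarbons. It generally falls short of experiment, but BP-TZVP falls further short, and BP-TZVPD-FINE can exceed alkane values by an order of magnitude.
2. Begin with FINE for alcohols, ketones and cyclic ethers, because it usually suits those families best.
3. Match every input file to its parametrization, since each was fitted to its own level. BP-SVP-AM1 needs AM1 geometries followed by BP/SVP COSMO single points.
4. Halve results obtained with separate ions, unless this is automatic, because our measurements are on an ion-pair basis.
5. Test all three levels on our measured entries, since outside evidence is mixed. Within each family, adopt the level with the smallest root mean square of ln(predicted/measured). A correct ranking is no test, as it can hide a tenfold error.
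6. Mark estimates as uncertain by about twofold. Check slopes of ln γ∞ against 1/T separately, because even their sign can be wrong.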